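Checking germline sparing in somatic auxin depletion

In C. elegans under prolonged auxin treatment, the nominally somatic eft-3p::TIR1 driver can remove an AID-tagged protein almost completely from the germ line as well as the soma. Anyone who reads its phenotype as somatic therefore risks assigning a function to the wrong tissue. In general, a depletion locates a protein's action only if the other candidate tissues are spared.

The loss occurs with DAF-16::GFP::AID in late L4 hermaphrodites raised from hatching on 1 mM K-NAA and daf-2 RNAi. Weak germline expression of TIR1 is the likely cause, although somatic depletion might instead lower the germline protein indirectly. Either way, the phenotype is ambiguous. Other targets or shorter exposures may behave differently, so assume neither sparing nor depletion.

Results differ between labs, so check your own strain. Image the target in germ cells with and without auxin, at your dose, duration and stage, and confirm somatic depletion. Immunostain if the target is not fluorescent. Compare with tagged animals lacking TIR1, because both eft-3p::TIR1 and the germline driver sun-1p::TIR1 can partly deplete targets without auxin.

One workable way to quantify the signal is to select the gonad's middle plane with an independent marker and average three distal regions of about 9.7 × 12.9 μm. Subtract background measured in animals carrying only the driver and marker.

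To separate the sites of action, run sun-1p::TIR1 alongside eft-3p::TIR1, then follow up with a single-tissue driver such as intestinal ges-1p::TIR1. Use the same auxin exposure for each; 1 mM K-NAA from hatching works for DAF-16. Verify germline loss with sun-1p and germline sparing with the single-tissue driver. This shows whether loss in the germ line or in the chosen tissue is sufficient for the phenotype. It costs extra strains and does not exclude effects on other somatic cells. With DAF-2 as the target, depletion in the intestine, muscle or hypodermis can cause dauer entry unless auxin is delayed by 24 hours.

Using eft-3p::TIR1 alone is right when the target is absent from germ cells throughout treatment, when germline protein is measurably preserved under the same conditions, or when you make no claim about the tissue.

If the germline signal is preserved, keep the driver and report the measurement. If it is too faint to judge, treat sparing as unverified and rely on the germline-only and single-tissue comparisons. If it is reduced, test for a germline role, and claim somatic action only once another driver or a shorter exposure gives the phenotype while measurably sparing germ cells.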